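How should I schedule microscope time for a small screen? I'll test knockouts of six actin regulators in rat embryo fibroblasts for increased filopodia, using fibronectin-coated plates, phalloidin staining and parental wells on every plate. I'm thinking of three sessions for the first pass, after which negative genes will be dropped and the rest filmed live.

Drift between sessions would be the standard concern, but your parental wells handle it. The weak point is making a final cut after looking under only one condition. Anything which that condition suppresses is thrown out with the true negatives and never revisited.

Fibronectin could be such a filter. Mouse fibroblasts without capping protein are rich in filopodia on glass or poly-L-lysine, yet on fibronectin they show extra stress fibers and adhesions and no filopodial excess, probably owing to membrane tension. Whether your regulators behave similarly is untested, but you could lose a real hit.

Schedule a comparison of substrate adhesiveness ahead of the cut. Book one pilot session for cells fixed at 3, 6 and 18 hours, and take the earliest time with all lines attached and parental spreading steady. Then allow about triple the first-pass imaging, to cover glass, poly-L-lysine and fibronectin, each with parental controls. Drop a gene only if its knockouts show no increase on any of them.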